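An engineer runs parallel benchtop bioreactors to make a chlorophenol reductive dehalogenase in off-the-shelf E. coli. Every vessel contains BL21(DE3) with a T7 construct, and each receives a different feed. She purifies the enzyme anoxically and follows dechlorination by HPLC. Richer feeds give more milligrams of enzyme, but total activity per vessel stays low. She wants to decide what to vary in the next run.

Only cobalamin-loaded molecules react, so total activity = enzyme mass × occupancy × loaded enzyme's specific activity, where occupancy is moles of cobalt per mole of enzyme. Extra mass gains nothing if occupancy falls proportionately. She should therefore change the expression system, starting with trc in DH5α, which can outperform BL21(DE3) without added transporters. Supplying btuCEDFB on high-copy pRSFDuet can then roughly double occupancy, and hence activity, despite the absence of T7 polymerase. These gains are not established across enzymes, so she should assign vessels to both hosts, each with helper or empty vector, and rank product per biomass.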